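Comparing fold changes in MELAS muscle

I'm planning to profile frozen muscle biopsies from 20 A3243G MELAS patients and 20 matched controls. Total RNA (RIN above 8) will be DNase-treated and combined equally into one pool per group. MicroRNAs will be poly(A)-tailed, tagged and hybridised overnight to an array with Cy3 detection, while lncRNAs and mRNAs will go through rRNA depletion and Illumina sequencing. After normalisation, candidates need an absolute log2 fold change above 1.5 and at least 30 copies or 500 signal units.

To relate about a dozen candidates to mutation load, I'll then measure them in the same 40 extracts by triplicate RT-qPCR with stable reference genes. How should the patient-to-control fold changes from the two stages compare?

What does each measurement respond to? A pool made from equal RNA masses reports the arithmetic mean abundance, and qPCR measures the very extracts that formed it. So I'm measuring essentially the same quantity twice, unless I average Ct values, which gives a geometric mean. With variable mutation load, that distinction could show: if half the patients were unchanged and half raised sevenfold, the pool would give fourfold and mean ΔΔCt about 2.6-fold. The direction would still hold.

What would I see without any general disease effect? One unusual biopsy could carry a pool past the 2.8-fold cutoff, but it would need roughly 38 times the normal level. That is possible for an occasional regeneration transcript, but unlikely for most of a dozen candidates, and individual qPCR would expose it. Selecting extremes also favours lucky measurement errors, although the abundance floor limits this. Only that technical luck disappears on remeasurement, because the people are the same.

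I also wonder whether the array sees related microRNAs or precursors. Cross-hybridisation and background could spoil an individual candidate, but more usually compress ratios, so qPCR may give somewhat larger microRNA changes.

I therefore expect most candidates to agree in direction and approximate size, roughly within twofold, with some shrinkage among those near the detection floor. I'd compare the pools with ratios of arithmetic means of linear qPCR quantities. Agreement would confirm the measurements in these 40 extracts, without being independent replication, and the individual values can then be related to mutation load.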